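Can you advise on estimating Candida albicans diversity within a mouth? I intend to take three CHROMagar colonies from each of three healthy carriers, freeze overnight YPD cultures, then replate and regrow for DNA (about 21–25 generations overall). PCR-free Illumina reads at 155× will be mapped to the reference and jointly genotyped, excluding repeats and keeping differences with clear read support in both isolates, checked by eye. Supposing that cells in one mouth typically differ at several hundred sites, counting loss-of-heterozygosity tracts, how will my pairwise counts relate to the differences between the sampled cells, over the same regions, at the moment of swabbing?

The first consideration is change during culture. At a rough rate of 10⁻¹⁰ to 10⁻⁹ mutations per base per generation, a diploid genome of about 29 Mb gains fewer than one mutation per lineage in 25 generations. A pair of isolates would therefore acquire around zero to two differences, against several hundred already present.

Loss of heterozygosity deserves separate thought, because one event can alter hundreds of sites. However, it must arise very early in a colony, or pass through a single-colony bottleneck, to dominate the reads. Long tracts are uncommon over so few unstressed generations, so this could inflate an occasional pair but is unlikely to shift typical counts.

Calling errors would likewise need to number in the hundreds to explain the diversity. At 155×, heterozygous and homozygous sites are readily distinguished, and repeat exclusion, joint genotyping and read support in both isolates should leave few false calls, while discarding a few real ones.

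The pairwise counts should therefore closely approximate the differences between the sampled cells at swabbing, over the regions analysed, with no correction for culture needed. They count differing sites, which can greatly outnumber independent events, so loss-of-heterozygosity tracts are best reported separately from isolated substitutions.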